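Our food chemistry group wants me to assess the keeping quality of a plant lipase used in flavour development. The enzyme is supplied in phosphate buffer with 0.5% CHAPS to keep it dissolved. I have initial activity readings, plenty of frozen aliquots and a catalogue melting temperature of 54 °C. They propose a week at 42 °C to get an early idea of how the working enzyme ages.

A melting temperature describes a protein together with its solution. Even a gentle detergent can alter it substantially, probably lowering it when it binds greasy surfaces uncovered by unfolding. The example I keep in mind is wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. Its midpoint is roughly 49 °C without detergent and 37 °C with 0.75% CHAPS, which puts a sensible hold near 25 °C. If my lipase behaved likewise, half would be unfolded at the proposed temperature.

It may not, though. CHAPS is only the likely explanation there, findings differ among proteins, and some enzymes gain stability. Here is how I'll find out.

1. I'll ask the supplier which enzyme form and buffer the catalogue value describes.

2. I'll scan intrinsic tryptophan fluorescence between 20 and 95 °C, both in our complete formulation and with CHAPS omitted, if the enzyme stays soluble. The complete formulation's curve decides the experiment.

3. From the barycentric mean wavelength, I'll note the first departure from baseline and take that transition's steepest point as Tm.

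4. I'll choose a temperature 10–12 °C short of Tm and below that departure. For a two-state protein, the fraction unfolded is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), where temperatures are in kelvin and R is 8.314 J/mol/K. Assuming an unfolding enthalpy of 300,000 J/mol purely for illustration, ten degrees of clearance leaves 2% unfolded, whereas five leaves 13%.

5. I'll withdraw aliquots on days 0, 1, 3 and 7 and express their activity relative to enzyme kept at −70 °C. A quick fall will send me back to lower the temperature.

I won't accept clear tubes as evidence of folding, since function can go long before aggregates show. Even full activity needs care, because the lipase might refold before I assay it.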